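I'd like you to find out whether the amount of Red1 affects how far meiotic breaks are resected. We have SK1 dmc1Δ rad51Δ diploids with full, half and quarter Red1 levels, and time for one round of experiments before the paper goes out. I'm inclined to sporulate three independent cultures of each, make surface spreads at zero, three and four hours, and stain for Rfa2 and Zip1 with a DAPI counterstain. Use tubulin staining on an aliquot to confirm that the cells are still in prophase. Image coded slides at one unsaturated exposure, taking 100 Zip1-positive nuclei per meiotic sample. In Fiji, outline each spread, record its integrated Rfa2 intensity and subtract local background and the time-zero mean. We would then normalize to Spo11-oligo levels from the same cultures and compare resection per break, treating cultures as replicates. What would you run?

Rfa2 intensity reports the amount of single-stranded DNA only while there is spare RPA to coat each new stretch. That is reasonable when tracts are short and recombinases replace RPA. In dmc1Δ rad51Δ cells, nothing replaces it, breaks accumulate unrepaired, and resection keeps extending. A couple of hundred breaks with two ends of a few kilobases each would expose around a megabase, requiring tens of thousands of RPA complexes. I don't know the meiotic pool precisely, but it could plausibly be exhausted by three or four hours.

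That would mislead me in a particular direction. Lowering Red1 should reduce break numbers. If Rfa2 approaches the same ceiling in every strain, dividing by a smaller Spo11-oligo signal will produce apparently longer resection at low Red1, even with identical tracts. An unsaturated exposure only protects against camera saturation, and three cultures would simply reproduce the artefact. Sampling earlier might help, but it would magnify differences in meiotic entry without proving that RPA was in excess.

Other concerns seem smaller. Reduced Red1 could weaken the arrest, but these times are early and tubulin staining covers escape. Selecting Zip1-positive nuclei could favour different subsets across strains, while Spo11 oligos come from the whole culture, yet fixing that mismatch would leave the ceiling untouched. A summed intensity also counts everything within the outline, so I should ask what would stain if no resection happened at all. Meiotic spreads can carry large RPA clumps away from the chromatin, even in rad50S cells, whose breaks stay unresected. These tend to be more frequent with less Red1. Both points are experimental findings, on limited evidence, and I could not have inferred them from the genotypes. A quick search for large Rfa2 patches with little underlying DAPI would expose them. How much intensity they add is unsettled, but they risk overstating resection in exactly the strains of interest, despite background subtraction and break normalization.

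I'll keep the strains, triplicate cultures, time points and tubulin check, and replace total Rfa2 with S1-seq on DNA prepared in plugs. Distances from isolated hotspots to resection endpoints avoid both the clumps and any staining ceiling. The paper's claim will rest on those distances, with cultures as replicates.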